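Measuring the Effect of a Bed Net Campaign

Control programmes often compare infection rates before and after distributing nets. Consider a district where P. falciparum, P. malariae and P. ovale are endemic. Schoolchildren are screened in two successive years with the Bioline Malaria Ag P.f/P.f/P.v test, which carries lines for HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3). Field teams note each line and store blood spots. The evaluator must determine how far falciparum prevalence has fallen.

Adding together every child with T1 or T2 can distort the trend. Most detectable malariae and ovale infections appear to give T2 alone, so changes in those species would be read as changes in falciparum.

In both years, classify isolated T2 as malaria of unresolved species. It contributes to overall prevalence, but enters the falciparum count only after four-species PCR or expert microscopy confirms it. Where neither is available, publish the trend both excluding and including these results.

The expected falciparum share of this pattern is roughly

dF / (dF + 0.86M + 0.8O),

where F, M and O count detectable single-species falciparum, malariae and ovale infections, and d is the fraction of falciparum giving only T2. With hypothetical counts of 400, 40 and 20, and d of 0.03, the share is about one fifth. Even a tentative falciparum label would then usually be wrong.

The coefficients are uncertain, particularly for ovale. Experience differs among laboratories, and low-density infections in schoolchildren may cross-react less often. Evaluators should compare line patterns with PCR locally and substitute their own rates.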